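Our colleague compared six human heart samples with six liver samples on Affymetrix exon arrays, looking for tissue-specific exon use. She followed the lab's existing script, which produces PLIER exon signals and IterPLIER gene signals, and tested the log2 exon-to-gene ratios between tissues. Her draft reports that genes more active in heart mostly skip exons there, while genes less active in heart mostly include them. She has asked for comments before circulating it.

This pattern is what the script would produce without any splicing difference. IterPLIER stretches gene changes relative to PLIER exon changes, so exons seem to lag behind their genes in both directions. She should regenerate both tables with RMA and recompute each splicing index as log2 exon change minus log2 gene change. Its correlation with gene change should be close to zero. She should also tally skipped and included exons separately for raised and lowered genes. If a split near 90:10 flips with gene direction, she should suspect the summarization and withhold the conclusion.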